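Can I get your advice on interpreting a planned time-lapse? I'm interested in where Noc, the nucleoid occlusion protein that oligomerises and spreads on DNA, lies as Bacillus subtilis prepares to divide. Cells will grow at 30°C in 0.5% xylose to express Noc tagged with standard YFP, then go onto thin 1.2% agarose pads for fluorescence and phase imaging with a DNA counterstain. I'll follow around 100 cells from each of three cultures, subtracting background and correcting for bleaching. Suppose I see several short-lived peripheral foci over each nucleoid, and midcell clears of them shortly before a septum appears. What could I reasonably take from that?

The first thing I'd consider is the tag. Fluorescent fusions are most straightforward with dispersed proteins, where the tags rarely meet. Standard YFP dimerises weakly, with a dissociation constant of roughly 0.1 mM, which hardly matters at micromolar concentrations. Noc gathers on DNA, however, so its tags could become concentrated enough to pair and stabilise clusters.

Could that create your whole pattern? YFP would have to produce assemblies that repeatedly disappear, favour the cell periphery over the nucleoid and leave midcell on schedule. Serious tag-driven clustering tends to collapse a protein into one or a few bright, persistent bodies. Several short-lived foci fit that poorly, and YFP supplies neither membrane affinity nor a preference for chromosome regions. Noc supplies both, through its amphipathic N-terminus and its specific DNA sites. The tag might alter focus brightness or lifetime, so I'd use monomeric A206K YFP if you later want those numbers, but it is unlikely to dictate the positions you're asking about.

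I'd also consider whether the clearing could be bleaching or movement out of focus. Either can make an individual spot vanish, but neither would repeatedly empty midcell just before septation while neighbouring foci remain visible. Your bleaching correction and DNA channel provide the comparisons you need.

You could reasonably conclude that, under these expression conditions, Noc-YFP forms dynamic concentrations at the cell periphery over the nucleoid and vacates the future division site before a septum is visible. That fits Noc linking DNA to the membrane, with segregation carrying Noc-bound regions away from midcell. Its binding sites are scarce near the terminus, so you may well see clearing while some DNA remains there. This supports the nucleoid occlusion model, although the timing alone doesn't show that clearing triggers division, since the division machinery assembles before you can see a septum.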